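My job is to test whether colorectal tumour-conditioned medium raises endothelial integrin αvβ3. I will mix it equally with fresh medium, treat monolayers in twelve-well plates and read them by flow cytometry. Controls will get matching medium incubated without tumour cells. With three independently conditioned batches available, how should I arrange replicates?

Carried-over serum would be most people's worry, but the matched controls cover that.

Half is a hefty dose, and pushing harder sometimes delivers less, so would I be replicating an overshoot? A magnetic mill can leave dried root coarser at top speed, possibly because its impactor cannot finish each stroke. In fibrin chips, half-strength conditioned medium warps vessel networks until they perfuse unreliably, hence the usual advice to use one-third there.

That failure needs a self-assembled network that must carry fluid. My cells form a flat sheet, with no lumens to lose or gel to detach.

I'll keep equal parts and run each batch on a separate day, with three treated and three control wells. Averaging within each condition gives me three independent paired comparisons.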